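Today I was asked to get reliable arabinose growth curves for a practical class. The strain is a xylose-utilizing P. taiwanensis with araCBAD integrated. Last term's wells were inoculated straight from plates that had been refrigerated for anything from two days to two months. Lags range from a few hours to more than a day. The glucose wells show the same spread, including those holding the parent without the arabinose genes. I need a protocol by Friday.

Could the construct be responsible? A harmful imported component would be my suspect if the delays appeared specifically on the new sugar. E. coli araE can do that to P. taiwanensis that already has the XylE module, even at one copy under its own promoter, while araCBAD alone grows well. I would then sequence late growers before raising expression of anything.

Here, though, the parent is just as erratic on glucose, and it has no arabinose cassette to blame. Plate age and uneven inocula are the ordinary explanation, so I'll fix the precultures.

I'll streak fresh plates from frozen stocks, grow three colonies per strain in the same medium, and harvest them in exponential phase. After washing, I'll start every well at the same OD. Students will record the lag and, separately, the slope of ln(OD) against time.

Labs have had mixed results with these cassettes, so I'll do a practice run on both sugars to check that the replicates agree. Nothing so far calls for redesigning the strain.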